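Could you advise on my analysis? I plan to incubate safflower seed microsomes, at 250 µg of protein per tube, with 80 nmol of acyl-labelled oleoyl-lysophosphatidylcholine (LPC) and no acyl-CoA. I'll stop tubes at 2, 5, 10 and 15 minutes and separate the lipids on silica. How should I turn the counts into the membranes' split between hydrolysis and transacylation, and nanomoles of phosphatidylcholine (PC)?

Before the arithmetic, look at how hard you are pushing the reaction, with no milder condition for comparison. Past a certain strength, a treatment often costs you the thing it was meant to deliver. People isolating nuclei from frozen shrimp digestive gland meet this with detergent. Thawing already frees the nuclei, and the extra treatment can ruin them, probably by attacking them directly.

Your membranes already contain LPC, roughly 14 nmol/mg or 3.5 nmol per tube, and you would add over twenty times that. Large excesses can switch the main product to free fatty acid. The evidence is slight, and neither the threshold nor the reason is known, but flawless calculations could leave you dismissing transacylation.

Measure your own pool per tube, E, by thin-layer and gas chromatography. Make the addition, A, equal or a little smaller, probably about 3 nmol, and use a higher specific activity if counts are low.

Then let T be counts in PC plus diacylglycerol, which is probably made from new PC, and H be counts in fatty acid. The transacylated share is T/(T + H). PC formed is approximately T/(2S), where S is the stock specific activity times A/(A + E).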